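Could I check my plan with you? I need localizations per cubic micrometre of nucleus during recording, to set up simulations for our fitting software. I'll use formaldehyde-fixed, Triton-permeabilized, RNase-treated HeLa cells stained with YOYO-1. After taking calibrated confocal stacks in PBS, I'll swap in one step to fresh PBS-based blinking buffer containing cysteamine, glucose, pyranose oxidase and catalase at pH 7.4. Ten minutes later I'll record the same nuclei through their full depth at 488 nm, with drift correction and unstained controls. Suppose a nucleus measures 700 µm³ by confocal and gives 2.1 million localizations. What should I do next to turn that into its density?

Your count and your volume come from different buffers, so the thing to settle is whether the nucleus is still the same size when you record it. Chromatin can swell or compact with large changes in ionic strength, even after fixation. Here, though, both solutions are PBS-based, and cysteamine at usual concentrations adds only modestly to the salt. Glucose raises the osmolarity, but Triton has removed the membrane barrier it would need to draw water out. I wouldn't expect the one-step swap to change the volume meaningfully, and ten minutes is ample for small solutes to equilibrate.

Acidification during a long acquisition could alter both chromatin and blinking. That is mainly a problem with glucose oxidase, whose product hydrolyses to gluconic acid. Pyranose oxidase makes a keto sugar instead, so your buffer should stay close to pH 7.4.

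I also considered whether the two measurements cover the same space. Your confocal stacks are calibrated, you record the same nuclei through their full depth, and RNase removes most of the RNA signal that would blur the nuclear boundary. Any small refractive index change from glucose affects the apparent axial positions of the localizations, which you aren't using to calculate the volume.

Finally, YOYO-1 molecules can blink repeatedly or rebind, and some events will be missed. That would matter if you were counting dye molecules or base pairs. You want localizations, so repeats legitimately belong in the total, and the result simply describes what this acquisition and fitter detected.

Go ahead and divide: 2,100,000 by 700 µm³ gives 3,000 localizations per cubic micrometre, averaged over the nucleus and accumulated over the recording. I'm confident that the confocal volume is a suitable denominator, with no correction or second measurement. When you enter the figure in your simulations, spread that total over the same number of frames as the real acquisition, since the fitter only faces the emitters active in each frame.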